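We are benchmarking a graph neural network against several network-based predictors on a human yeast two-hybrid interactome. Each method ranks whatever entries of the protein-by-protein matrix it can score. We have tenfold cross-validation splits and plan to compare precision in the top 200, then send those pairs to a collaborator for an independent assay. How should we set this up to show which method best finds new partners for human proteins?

The usual comparison pools the entire matrix, which rewards a method for guessing that proteins bind themselves. Such pairs are far likelier to be positive, and your collaborator's assay will confirm real homodimers too. Tally the self-pairs in every top 200. Then, in each fold, exclude the diagonal and training pairs from all rankings, delete self-interactions from the test positives, and calculate precision on a refilled top 200. Report performance on the diagonal in a separate table. Send your collaborator the masked lists, and claim better partner finding only if the advantage persists there.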